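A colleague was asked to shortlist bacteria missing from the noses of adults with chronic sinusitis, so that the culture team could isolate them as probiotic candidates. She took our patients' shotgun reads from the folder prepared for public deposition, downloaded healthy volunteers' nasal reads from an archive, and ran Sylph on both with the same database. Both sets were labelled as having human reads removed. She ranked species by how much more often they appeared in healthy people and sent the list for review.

This shortlist could send the culture team after species that are missing only because of read processing. Files prepared for deposition may have had a second Bowtie2 pass using `--very-sensitive-local` with mates unpaired. In nasal material, that can remove about two-thirds of Sylph's species calls, even after default cleaning. Rare species go first, so similar abundance profiles offer no reassurance, and neither does good retention of simulated viral reads.

The ranking should be rebuilt as follows.

1. Recover the earliest available reads and each cohort's filtering history. If the archive holds only stringently filtered reads, compare cohorts only at that stringency.
2. Filter against T2T-CHM13 once with default end-to-end settings and once with the sensitive unpaired settings, keeping pairs whose mates both survive.
3. Profile identically and calculate 1 − (sensitive richness / default richness) for each sample.
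4. Rank candidates within each version, favouring those that appear on both lists.

For a candidate that vanishes, align the discarded reads to its genome and the human genome. Widespread, full-length bacterial matches suggest real loss, while better human matches suggest a false call. Neither filter is known to give the true list.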